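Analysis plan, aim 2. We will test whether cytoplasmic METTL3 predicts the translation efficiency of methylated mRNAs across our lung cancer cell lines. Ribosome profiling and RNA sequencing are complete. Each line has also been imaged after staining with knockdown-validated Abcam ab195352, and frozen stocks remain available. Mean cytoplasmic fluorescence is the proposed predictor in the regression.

The predictor comes from ab195352, which largely misses cytoplasmic METTL3 in immunofluorescence despite being specific. Regressing on it would mostly fit background and could conceal a real association.

We will therefore reimage every line with Proteintech 15073-1-AP, titrated against depleted cells. Because only one laboratory has documented this difference, we will verify cytoplasmic detection using clean fraction blots and anti-tag staining of tagged METTL3. Translation efficiency will then be regressed on the new background-subtracted cytoplasmic means. If staining fails verification, fraction blots, for which ab195352 works, will supply the predictor.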